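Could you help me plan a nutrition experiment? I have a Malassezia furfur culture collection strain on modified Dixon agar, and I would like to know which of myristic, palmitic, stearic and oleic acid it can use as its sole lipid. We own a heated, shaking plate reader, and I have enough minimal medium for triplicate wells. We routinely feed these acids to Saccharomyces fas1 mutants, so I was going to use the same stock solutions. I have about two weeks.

The usual Saccharomyces stocks are made in Brij-58, and they would make usable fatty acids look useless. Lipid-starved M. furfur does not grow with that carrier, even on 1 mM palmitic or oleic acid, and using less of it does not help. Unstarved cells may grow weakly, but that can reflect lipid brought from Dixon medium. Use 1% Tergitol NP-40, in which both acids support efficient growth and the detergent alone supports none.

1. Obtain Tergitol NP-40, checking that the bottle is not Nonidet P-40.
2. Suspend your colonies in water. Leave out Tween, which feeds the cells.
3. Adjust to about 5 million cells per ml in minimal medium with no lipid or detergent, and shake for three days at 33°C. Expect roughly three quarters to survive. Do not treat your fas1 mutants this way, because most can die within hours.
4. Dissolve each acid at 10 mM in 10% Tergitol with warming, then filter. Rewarm the saturated stocks before pipetting.
5. Combine 120 µl of minimal medium, 15 µl of stock and 15 µl of starved cells per well. Make a cell-free blank for every supplement.
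6. Add control cultures in Tergitol alone, in Tergitol with 2 g/l ox bile, and in Dixon medium.
7. Shake at 33°C, measure OD600 hourly for 72 hours, and subtract the blanks. Examine wells under a microscope, since palmitic and stearic acids can aggregate.

Tergitol alone should remain clear, palmitic and oleic acids should perform similarly, and bile should beat both. Dixon cultures should restart in about a day. If they do and palmitic acid fails, question the carrier first. Myristic acid will probably do poorly, but that conclusion applies only to the free acid.

This advice rests on a single M. furfur strain, so spare some wells to test yours in both detergents, with and without palmitic acid.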